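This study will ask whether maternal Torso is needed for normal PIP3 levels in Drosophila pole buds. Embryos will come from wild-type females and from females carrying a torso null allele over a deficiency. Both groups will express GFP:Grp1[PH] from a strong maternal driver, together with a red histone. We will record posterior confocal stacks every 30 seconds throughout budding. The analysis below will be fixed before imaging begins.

Polar enrichment of this strongly expressed sensor can survive Torso loss and even widen, possibly through binding to other lipids. Pole-to-trunk ratios could thus hide or reverse a reduction. Our outcome will instead be mean membrane intensity divided by mean cytoplasmic intensity for each segmented bud, excluding its nucleus, averaged per embryo and frame. We will plot the 300 seconds leading to cycle 10 metaphase and compare embryos at metaphase by Mann–Whitney test. Earlier frames may miss the decrease, since wild-type buds already degrade Torso and have little signal to lose.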